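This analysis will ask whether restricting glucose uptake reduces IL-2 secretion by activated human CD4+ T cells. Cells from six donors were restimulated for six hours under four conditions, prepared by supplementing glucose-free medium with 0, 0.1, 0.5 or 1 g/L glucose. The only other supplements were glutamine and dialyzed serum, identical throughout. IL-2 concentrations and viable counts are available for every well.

These data arise from varying the glucose supply itself. Selectivity becomes a concern when a transporter inhibitor imposes the restriction. WZB117 can depress respiration from 1 µM yet stop glycolysis only near 100 µM, so it needs titrating against both and may have no selective dose. Reports differ, and anyone using it should measure both rates locally.

No inhibitor entered these cultures, so we will proceed with the standard analysis. We will model log IL-2 against glucose condition with donor as a blocking factor, reporting fold changes, confidence intervals and viable counts.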